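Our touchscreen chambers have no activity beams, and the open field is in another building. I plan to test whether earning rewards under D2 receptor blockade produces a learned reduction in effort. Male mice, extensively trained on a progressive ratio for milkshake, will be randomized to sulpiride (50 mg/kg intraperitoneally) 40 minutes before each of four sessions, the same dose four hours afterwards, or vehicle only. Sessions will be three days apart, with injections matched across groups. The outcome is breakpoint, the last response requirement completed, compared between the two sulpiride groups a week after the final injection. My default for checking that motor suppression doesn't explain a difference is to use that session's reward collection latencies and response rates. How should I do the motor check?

The most obvious concern is that sulpiride slows the mice during the session being scored. However, the outcome is measured a week after the last injection, and the drug is cleared over hours, so acute suppression is implausible. Lasting consequences of exposure, such as receptor adaptation, are addressed by comparing groups given the same four doses. The three-day spacing also makes carryover from delayed injections unlikely, and the vehicle group would reveal a lasting effect of those injections.

One motor explanation is not removed by matching exposure. Mice that experience D2 blockade in the chamber could acquire conditioned slowing there. An open field in another building would be poorly placed to detect this, because it lacks the relevant cues and adds transport and novelty effects. Reward collection latency measures movement in the right place during the right session, so the absence of activity beams costs little.

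The proposed measures could still mislead if averaged over the whole session. Mice with higher breakpoints reach larger requirements and pause more, while reduced willingness to work can itself lower overall response rate. Comparing the same early ratios, and separating active responding from pauses, largely avoids both problems.

A lower breakpoint with preserved collection speed and active response rate would argue against motor suppression, provided the confidence intervals exclude appreciable slowing. If those measures also slowed, the effect would still depend on pairing the drug with the task, although it could not be attributed specifically to effort.

I recommend going ahead with your default. Compare test-session collection latencies and response rates over the early ratios that all mice complete, excluding post-reward pauses from the rates. No separate locomotor test is needed.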